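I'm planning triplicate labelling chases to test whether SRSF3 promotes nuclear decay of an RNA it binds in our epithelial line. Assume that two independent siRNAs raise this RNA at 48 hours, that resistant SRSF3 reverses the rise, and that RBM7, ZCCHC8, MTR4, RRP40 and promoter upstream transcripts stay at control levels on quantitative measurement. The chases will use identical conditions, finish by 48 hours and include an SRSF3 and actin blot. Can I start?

Most people would ask about off-target silencing, but your two siRNAs and rescue cover that.

A subtler issue with removing any protein is that its collaborators may disappear too, so that their work gets attributed to it. SRSF3 knockdown does lower its collaborators in HeLa, where RBM7, ZCCHC8 and MTR4, together the exosome adaptor NEXT, all decline. Even a bound transcript may then last longer simply because decay machinery is missing, and a blot for SRSF3 alone would never reveal it.

That explanation requires NEXT to be depleted or working poorly. Under your conditions, its subunits remain at normal levels and its usual substrates are still cleared, which makes this confound unlikely.

Go ahead with the blot and chases you describe. Fit a half-life for each replicate, and compare each siRNA with the control.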